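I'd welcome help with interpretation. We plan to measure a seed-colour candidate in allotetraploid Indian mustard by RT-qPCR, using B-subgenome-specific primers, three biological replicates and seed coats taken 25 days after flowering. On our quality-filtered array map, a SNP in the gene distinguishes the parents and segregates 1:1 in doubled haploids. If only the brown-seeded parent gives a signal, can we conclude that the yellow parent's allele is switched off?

Calling a gene silent assumes that it is there, and your evidence for that comes from hybridisation in a genome containing two versions of most sequences. A probe deprived of its intended partner may pair with the other version, and the software will record an alternative allele. Stricter probes nearby simply fail, so quality filtering removes the very observations that would warn you.

If your yellow parent lacks the B segment, its A counterpart could supply the SNP call while your qPCR finds nothing. You would report repression, and go searching for mutations in a promoter that does not exist.

In oilseed rape, contrasting parental calls and a 1:1 ratio can occur inside a segment lost from one parent. Reading of the homoeologue is the probable explanation, though the evidence is thin, and I can only suspect the same in mustard.

Settle presence in genomic DNA before interpreting the RNA. Arrange all the raw markers by position, and see whether a run of them fails in the yellow parent and a consistent half of the progeny. A few good calls within that run do not clear it. Next, amplify both parents with primers that fit A and B alike and flank diagnostic bases, and Sanger sequence the products. A-only peaks in the yellow parent would point to loss. Pursue silencing if it shows double peaks, and then measure each copy's expression separately.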